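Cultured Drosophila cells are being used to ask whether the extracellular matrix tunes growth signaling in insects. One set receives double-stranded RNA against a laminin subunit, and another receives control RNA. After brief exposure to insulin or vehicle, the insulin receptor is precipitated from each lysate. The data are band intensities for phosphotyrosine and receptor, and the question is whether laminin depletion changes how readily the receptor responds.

Start with what produces the bands. A cell contains T receptors, of which S face the medium. Insulin reaches only those S. If each gains an average phosphorylation a, the induced signal is P = a × S.

Lysis mixes exposed and internal receptors, so the vehicle-subtracted band ratio is

R = P/T = a × S/T.

R is thus the product of activation and surface fraction. Should laminin depletion halve that fraction while doubling a, R would stay put. Showing that T is constant cannot exclude this. Rearranging gives

a = R × T/S.

The missing quantity is S. Obtain it from sister cultures given no insulin, since stimulation can pull receptors inside. Tag intact cells with membrane-impermeable biotin, quench, lyse, collect on streptavidin, and divide the receptor band by a stable surface control. Read T from the input lysate. Express everything relative to control RNA, solve for a in each replicate, and present R, S and a together.

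When surface fractions match, the correction does nothing. The first equation assumes that phosphorylation scales with the starting surface pool, which makes a an index and rules out its use for receptors activated internally.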